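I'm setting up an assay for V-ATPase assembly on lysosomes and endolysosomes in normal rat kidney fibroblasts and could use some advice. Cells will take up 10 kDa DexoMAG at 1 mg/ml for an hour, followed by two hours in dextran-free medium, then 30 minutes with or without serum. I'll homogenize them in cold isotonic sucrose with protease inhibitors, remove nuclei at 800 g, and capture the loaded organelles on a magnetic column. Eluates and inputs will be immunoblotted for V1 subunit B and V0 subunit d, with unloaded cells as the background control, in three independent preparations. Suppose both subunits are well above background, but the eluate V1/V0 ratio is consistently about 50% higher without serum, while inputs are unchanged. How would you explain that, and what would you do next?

I first wonder what a one-hour pulse and two-hour chase will label. Compared with an overnight chase, it may favour late endosomes and endolysosomes over terminal storage lysosomes. Still, two hours should largely clear early endosomes and deliver plenty of dextran to the intended compartments. Both groups are also loaded identically before serum is varied, so they start with the same labelled population. To create a 50% difference, the final 30 minutes would have to move much of that label between compartments with very different assembly states, in one group only. That seems unlikely this late in the chase.

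Next I ask whether V1 loss during isolation, or contamination with free V1, would cancel. Both groups see the same cold buffer and column, so proportional losses should be similar, and dividing by V0 corrects for organelle yield. Signals well above the unloaded control make nonspecific carryover too small to explain the change, while unchanged inputs argue against altered subunit abundance.

I'd therefore read this as serum withdrawal increasing V-ATPase assembly on the captured endolysosomal compartments, with existing cytosolic V1 recruited to give about 1.5 times as much per V0. Reduced growth factor and mTORC1 signalling is a plausible cause, though not yet demonstrated. Next I'd add serum back to test reversibility, blot for a second V1 subunit and the integral V0 subunit a, and characterize the eluates with LAMP1, Rab7 and EEA1. Then I'd test whether Torin 1 mimics withdrawal and whether bafilomycin-sensitive proton pumping rises along with assembly.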